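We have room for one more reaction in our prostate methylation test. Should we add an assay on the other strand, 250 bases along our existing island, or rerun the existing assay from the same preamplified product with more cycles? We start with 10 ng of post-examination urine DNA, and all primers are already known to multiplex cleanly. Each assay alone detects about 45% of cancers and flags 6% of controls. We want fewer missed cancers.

Primer interference would be most people's concern, but you have already excluded it. What distinguishes your options is whether the extra reaction gets a new draw from a meagre supply. Amplification can only copy what arrived, whereas a test aimed at different molecules has another chance, and that is probably why seemingly duplicate tests can complement each other.

A tumor fragment absent from your preamplification will stay absent however long you cycle. A fragment from the other strand and region may nevertheless be present, and the rerun would waste it.

Add the second assay. With so little urinary DNA, two sites in one island often reveal substantially different patients, and the rectal exam doesn't abolish that. Independent assays would reach 45 + 45 − 20.25, about 70%. Budget for 0.7 of that improvement, or roughly 62%, with false positives rising from 6% to about 10%.

Keep the amplicons short, preamplify both for every man, and score the island once if either appears. Evidence for the discount is limited and some pairs prove largely redundant, so verify on patient and control urine that the gain is worth the specificity it costs.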